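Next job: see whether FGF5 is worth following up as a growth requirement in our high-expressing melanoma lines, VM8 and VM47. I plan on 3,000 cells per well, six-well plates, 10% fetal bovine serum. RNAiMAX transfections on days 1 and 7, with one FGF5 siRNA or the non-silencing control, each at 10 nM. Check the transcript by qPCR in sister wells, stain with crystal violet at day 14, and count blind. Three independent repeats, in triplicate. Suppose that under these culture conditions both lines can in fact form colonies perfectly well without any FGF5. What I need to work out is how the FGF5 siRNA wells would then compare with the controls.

If neither line needs FGF5 to form colonies, removing its transcript cannot itself produce a substantial colony deficit. Any such deficit would have to come from something else that differs between the wells.

Transfection toxicity is one candidate. At 3,000 cells per well, each cell sees a generous amount of lipid, and the exposure happens twice. However, the non-silencing wells receive the same reagent, RNA concentration and handling. This may lower colony numbers in both arms, but should leave their ratio near one unless so few cells survive that counting becomes unreliable.

Sequence-specific off-target silencing is more serious, because the control does not share it. An siRNA can repress unrelated transcripts through its seed region, and over 14 days a modest growth penalty can push colonies below the counting threshold. As a rough illustration, a 10% slower division rate over ten doublings halves colony size. The qPCR would not reveal this, and repeats or agreement between the two lines would not exclude it, since the same sequence is used throughout. Still, this particular sequence would have to repress growth-relevant genes appreciably more than the control does. At 10 nM, a moderate dose, that is a real minority outcome, but most sequences would not be expected to cause a large loss of colonies, and nothing given marks this one as toxic.

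The likeliest result is therefore clearly reduced FGF5 transcript, with colony counts close to those of the controls in both VM8 and VM47. Provided knockdown holds through the assay, that would give little reason to pursue FGF5 as a growth requirement under these conditions. If a marked drop did appear, it would on this supposition be an artefact, so any real-world positive should be confirmed with independent siRNAs or rescue before being attributed to FGF5.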